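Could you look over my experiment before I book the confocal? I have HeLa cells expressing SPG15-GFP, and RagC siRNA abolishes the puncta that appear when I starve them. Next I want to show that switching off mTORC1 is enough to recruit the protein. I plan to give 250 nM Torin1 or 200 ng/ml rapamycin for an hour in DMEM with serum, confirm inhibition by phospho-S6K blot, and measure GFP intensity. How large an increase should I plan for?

Your drugs will leave mTORC1 trapped on lysosomes, whereas starvation removes it. Plan for a decrease. Within your hour, SPG15 should become mostly cytosolic and lose even the puncta seen in fed cells. There is no reliable fold change to quote, so estimate it in a pilot.

Run vehicle and starvation beside both drugs, and add mTOR and LAMP1 staining. Phospho-S6K will drop with all three treatments, but only starvation should disperse mTOR.

Boost the GFP with an antibody so that basal puncta are clearly visible, and use your RagC siRNA to mark the bottom of the assay. Skip total intensity, since released SPG15 can make cells appear brighter. Count puncta per cell with identical settings, include empty cells, and normalize each mean to vehicle from the same replicate.

To ask whether the trapped kinase is responsible, repeat after RAPTOR knockdown, which removes lysosomal mTORC1 but spares SPG15 recruitment. The drugs should then lose their effect, although that rescue is not established. Call competition a hypothesis, because GDP-locked RagC can recruit both complexes to the same organelles.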